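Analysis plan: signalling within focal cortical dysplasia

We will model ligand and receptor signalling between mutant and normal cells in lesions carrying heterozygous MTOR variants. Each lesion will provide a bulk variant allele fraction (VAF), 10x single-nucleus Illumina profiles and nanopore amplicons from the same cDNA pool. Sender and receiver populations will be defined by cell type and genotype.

Genotypes will be checked before modelling, because consensus calls based on barcodes alone can label severalfold more nuclei mutant than bulk DNA predicts, distorting both populations.

We will separately genotype a permissive, barcode-matched set and a strict set that additionally requires Illumina support for each MTOR UMI. For every lesion, both will be compared with 2 × VAF × mean(1 − 0.5^n), the mutant fraction expected under balanced allele expression, where n is a genotyped nucleus's UMI count at the site.

Lesions fitting in both sets will proceed. A severalfold excess will trigger tighter read and UMI thresholds, plus repeat VAF measurement and a verified variant-free control if it involves strict calls. A deficit will make reference-only labels uncertain.

Strict calls will define carrier types, with poorly sampled types left unresolved. Permissive calls will supply expression contrasts only within carrier types. Where only permissive calls are inflated, ligand and receptor effects must hold in strict calls.

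Whether microglia carry these variants remains contested. Those still called mutant under strict rules will prompt DNA testing, preferably of single nuclei, before we assign their place in the model.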